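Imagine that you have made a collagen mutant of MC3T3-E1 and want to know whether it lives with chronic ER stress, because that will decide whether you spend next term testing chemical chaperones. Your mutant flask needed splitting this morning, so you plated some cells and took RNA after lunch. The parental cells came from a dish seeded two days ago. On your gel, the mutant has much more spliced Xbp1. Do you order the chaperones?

Seed both lines together on the same plastic, wait at least 24 hours, and compare their spliced fractions while subconfluent before you order anything. Why? Even ordinary MC3T3-E1 cells splice plenty of Xbp1 after a passage. The signal is highest around six hours and gone by the next day. It accompanies attachment and spreading, so you get it without trypsin too. You compared freshly plated cells with rested ones, and that alone could explain your gel. Pursue the chaperones if the difference persists and holds after two undisturbed days, since your mutant's recovery is untested.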